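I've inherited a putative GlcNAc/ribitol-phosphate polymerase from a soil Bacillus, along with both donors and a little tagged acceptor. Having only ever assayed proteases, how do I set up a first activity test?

Incubate the enzyme with acceptor and both donors, and look for the tag moving into larger products.

- Try 10 µL containing 50 mM Tris pH 7.5, 10 mM MgCl2, 1 mM each of UDP-GlcNAc and CDP-ribitol, 5 to 10 µM acceptor and 1 µM enzyme. Omit any habitual EDTA.
- Incubate at 25 to 30 °C, freezing 2 µL samples at zero, one hour and overnight. Avoid acid quenches, which can cleave the product.
- Include no-enzyme and single-donor controls.
- Assuming a fluorescent tag, use high-percentage PAGE or anion-exchange HPLC. A ladder, smear or late hump requiring both donors indicates polymerisation. Check an unmoved HPLC peak on a gel, since the neutral sugar might offset the phosphate's added retention and hide short chains.

If nothing changes, try more enzyme and 2 mM MnCl2, then check by mass spectrometry for short additions before suspecting an unsuitable acceptor. Keep donors in frozen aliquots, as CDP-ribitol degrades readily.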